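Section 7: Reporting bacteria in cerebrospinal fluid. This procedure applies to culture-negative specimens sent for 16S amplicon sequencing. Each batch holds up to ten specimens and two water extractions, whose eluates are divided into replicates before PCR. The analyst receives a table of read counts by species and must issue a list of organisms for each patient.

1. Confirm that the water replicates share a dominant contaminant, since only a consistent one can serve as a reference.
2. Find its abundance within each specimen, and report species exceeding that.
3. Omit species below 20% of that reference, even if the controls lack them. Contaminants near or below one copy per reaction reach tubes by chance.
4. Label intermediate species "likely" only if every blank lacks them, because strays occasionally climb this high.
5. For low-load specimens lacking a consistent reference, amplify replicates. Report only recurring species unexplained by controls, as chance arrivals seldom repeat.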